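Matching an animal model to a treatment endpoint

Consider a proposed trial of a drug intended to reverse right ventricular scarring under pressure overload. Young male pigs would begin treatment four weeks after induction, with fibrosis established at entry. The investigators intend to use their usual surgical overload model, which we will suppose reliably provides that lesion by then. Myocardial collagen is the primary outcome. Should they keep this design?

A model must contain the lesion that the treatment is supposed to reverse. High pulmonary pressure does not guarantee a scarred ventricle.

There are projects for which surgical induction is unnecessary. If investigators need severe pulmonary hypertension with obstructed proximal arteries, three weekly embolizations with long silk suture are sufficient in young, uncastrated male Landrace × Large White pigs. Four weeks after the last, mean pulmonary pressure is about 50 mmHg and right ventricular ejection fraction is reduced.

The deciding fact in this trial is that fibrosis must be present at entry. At four weeks, silk-treated pigs lack right ventricular fibrosis. Their plasma NT-proBNP is not raised, and ventricular-arterial coupling is preserved. A drug given then would have no established scar to remove, so a negative result would say little about its value. Waiting longer would change the schedule and rely on an unproven later course.

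The investigators should therefore retain their usual model, document fibrosis at entry, randomize the pigs to drug or control, and compare myocardial collagen as intended.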